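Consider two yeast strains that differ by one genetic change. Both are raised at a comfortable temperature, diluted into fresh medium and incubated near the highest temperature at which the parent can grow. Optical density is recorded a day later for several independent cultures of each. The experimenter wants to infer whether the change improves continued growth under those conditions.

Each cell starts with material made before warming. Division halves its share, leaving roughly 1/2^n after n doublings. A batch permits only n = log2(final OD/starting OD), so further dilution requires fresh medium. If inherited material supports both strains, which is plausible but untested, their difference can remain hidden for a day or two. It follows that you should keep both hot and redilute to OD600 0.1 every 24 hours, about seven times. Plot the daily final densities, and compare the strains only where both plots have flattened.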